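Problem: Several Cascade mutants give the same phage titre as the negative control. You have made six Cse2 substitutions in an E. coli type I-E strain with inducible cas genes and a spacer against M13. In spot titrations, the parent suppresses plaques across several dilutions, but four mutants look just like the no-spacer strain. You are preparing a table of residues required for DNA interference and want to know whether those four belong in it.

A plaque grows through repeated rounds of infection, so phage that slip past a weak defence can presumably multiply until the spot looks normal. A transformant colony depends on a plasmid establishing itself in one cell, so partial defence can still lower the count. Test the four mutants by transformation before listing them, even though the parent's effect will be smaller.

1. Prepare an empty vector, a derivative carrying the protospacer with a functional PAM, and an otherwise identical escape plasmid, such as one with a first-position seed mismatch. Use a backbone compatible with resident plasmids.
2. Induce cas and guide expression before making cells competent, so that complexes are present when DNA enters. For lac and ara promoters, start with 1 mM each of IPTG and arabinose. Include the parent and no-spacer strains.
3. Electroporate separate aliquots with about 10 ng of each plasmid and select for it. Use at least three independent batches.
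4. Calculate colonies per microgram. Within each batch, take I = log10(empty-vector efficiency / target efficiency) to cancel competence differences. Subtract the no-spacer value to correct for plasmid preparation quality.
5. Confirm that the parent gives I near 2 and that the escape plasmid transforms like the empty vector in every strain.

Set the cut-off from replicate scatter around the no-spacer baseline. Any reproducible, target-specific reduction is activity, however small. Call a mutant dead only if its confidence interval includes zero and excludes a modest effect, such as threefold (I of about 0.5). That margin is a working suggestion. Repeat ambiguous cases.

Dead means undetectable under these conditions, and poor recovery of purified complex does not prove it. Evidence for the sensitivity advantage is limited, so check it with a known weakened control if you have one.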